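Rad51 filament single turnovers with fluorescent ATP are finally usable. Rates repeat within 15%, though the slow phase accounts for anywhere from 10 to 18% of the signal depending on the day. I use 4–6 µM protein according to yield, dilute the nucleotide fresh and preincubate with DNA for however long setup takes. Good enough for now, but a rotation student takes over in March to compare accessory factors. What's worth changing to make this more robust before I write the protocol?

I'd fix the preincubation time first, then the protein concentration. Rates within 15% are respectable, but accessory factors may well change the slow phase, and a modest effect would be lost in your current 10 to 18% spread.

Preincubation is my first suspect because Rad51 filaments can keep assembling or rearranging during setup and, if ATP is present, accumulate ADP. Spend an afternoon comparing 5, 15 and 30 minutes with one prep at the assay temperature. Choose a time where the amplitude changes least, and specify the order of addition and a window for collecting shots. If it never levels off, use staggered, individually timed samples.

Next, settle on 4 µM protein, since every prep can supply it, and fix the DNA concentration too. Rad51 covers about three nucleotides per monomer, so changing the ratio alters the balance of filament and free protein. State whether concentrations are before or after mixing. Plotting your existing slow amplitudes against protein concentration and prep is a free check on whether either matters. If prep does, reserve one batch in single-use aliquots for the whole rotation. If the slow phase is a rise that shrinks with less protein, one possibility is that the fluorescence drop on diphosphate release is cancelling part of it. In that case, measure the fluorescent ADP's Kd for the filament and, if practical, fix the protein concentration well above it.

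Keep diluting the nucleotide fresh, from an aliquoted stock checked by absorbance. Write down the temperature, magnesium concentration, trace length and fitting window, because a small slow phase is particularly sensitive to where the fit ends.

For the student, require a Rad51-only control at the start and end of each session, with the same amount of accessory factor storage buffer, since salt and glycerol can affect filaments. Each factor also needs a run without Rad51, as some bind or hydrolyse ATP themselves. Have them compare against that day's control on three separate days, which will work even if some variation remains.

Finally, run the finished protocol three times yourself and include an example trace and acceptable ranges. Reproducing those makes a good first week for the student.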